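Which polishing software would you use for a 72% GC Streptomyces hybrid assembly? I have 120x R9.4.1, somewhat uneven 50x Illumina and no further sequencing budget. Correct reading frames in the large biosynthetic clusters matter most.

I would use Medaka, then Polypolish, then Pypolca in careful mode. Medaka matters especially here because regions with poor Illumina coverage will depend on the nanopore consensus.

1. If you have the raw signal, rebasecall with a super-accuracy model and reassemble. This may be your biggest free improvement. You will need Guppy 6 or an older Dorado release that supports R9.4.1.
2. Run Medaka once with the matching model. A Flye assembly does not need Racon first.
3. Trim the Illumina reads lightly with fastp, align each mate file separately with bwa mem -a, and run Polypolish's filter and polish steps. Using all alignments helps it correct repeated PKS and NRPS modules.
4. Run Pypolca with --careful, which limits false corrections at low depth. One round is usually enough. I would skip Pilon, which can miscorrect repeats.

Medaka is worth trying even on an accurate Unicycler assembly, since it may repair repeats that short reads cannot. It also adds many homopolymer indels, which steps 3 and 4 normally remove but may miss where your Illumina coverage is thin. So if you used Unicycler, polish with and without Medaka, compare the final versions with dnadiff, and treat disagreements within clusters as suspect.

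Then annotate with Bakta and antiSMASH, and use mosdepth to flag cluster regions below about 5 to 10x Illumina depth. Look for split genes, truncated domains and proteins shorter than their MIBiG or RefSeq relatives. At 72% GC, a shifted frame can run a long way without a stop, so the GC frame plot in Artemis is particularly useful.

Inspect each suspect in IGV with both read sets. A homopolymer indel without short-read coverage is probably an error, whereas one supported by well-mapped Illumina reads is probably real. Edit only where reads justify it. Proovframe can restore frames by homology for domain prediction, but keep that version separate because it can hide real pseudogenes.

Polishing cannot repair a collapsed module, so check for even long-read depth and reads spanning the repeats. Also turn off automatic rotation, since Streptomyces chromosomes are normally linear.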